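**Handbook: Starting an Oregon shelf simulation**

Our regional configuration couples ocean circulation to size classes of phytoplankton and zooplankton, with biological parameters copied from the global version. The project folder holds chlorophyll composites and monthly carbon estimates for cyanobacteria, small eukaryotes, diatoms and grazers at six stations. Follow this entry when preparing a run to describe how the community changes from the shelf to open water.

1. **Assign feeding thresholds by grazer volume before other tuning.** Use T = a·V^0.27, with a = 0.012, V in µm³ and T in mmol C/m³. A uniform refuge can leave tiny phytoplankton dominant and diatoms rarest on the shelf, and shifting its value is unlikely to help. Graded thresholds expose small cells while sheltering larger ones.

2. **Calculate usable food as X = max(F − T, 0).** F sums all prey biomass weighted by size preference, because the threshold applies to a grazer's whole diet.

3. **Set specific ingestion to gmax·X/(X + k)·(1 − exp(−ΛX)) and apportion it among prey.** Here gmax is the maximum rate, k is half-saturation and Λ is 1 m³/mmol C. This starts feeding smoothly above the threshold.

4. **Rerun with a = 0.025 and with one threshold for everyone.** Freeze other settings to isolate the effect, since the scaling remains provisional.

5. **Select using the station data.** Check group carbon, seasonal order and the zooplankton-to-phytoplankton carbon ratio, because the wrong community can produce the right chlorophyll.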